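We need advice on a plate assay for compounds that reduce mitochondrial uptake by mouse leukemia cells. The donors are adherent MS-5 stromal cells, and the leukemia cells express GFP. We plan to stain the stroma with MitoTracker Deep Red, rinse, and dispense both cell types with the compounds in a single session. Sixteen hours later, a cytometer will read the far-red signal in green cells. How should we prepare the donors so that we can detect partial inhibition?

Prepare them a day before dispensing. Newly stained stroma leaks dye even after rinsing, and leukemia cells absorb it whether or not mitochondria move. A real inhibitor could then appear inactive.

Treat the attached stroma with 100 nM dye for 20 minutes at 37°C. Follow with PBS and five washes in growth medium. Then, most importantly, culture the cells without dye for 24 hours, using the same interval for every batch. Discard that medium, rinse, trypsinize and wash the collected cells twice before plating.

For each run, let spare rested donors condition medium for 16 hours, filter it, and give it to leukemia cells for another 16. The percentage positive, less that obtained using unstained donors, should be near zero, with no median shift.

Support for this timing is limited to microscopy of a few cell types. Compare rests of 1, 6, 16 and 24 hours on your cytometer, checking that donors remain bright. Dye may also pass through contacts, so verify hits by imaging donors' genetically tagged mitochondria inside recipients.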